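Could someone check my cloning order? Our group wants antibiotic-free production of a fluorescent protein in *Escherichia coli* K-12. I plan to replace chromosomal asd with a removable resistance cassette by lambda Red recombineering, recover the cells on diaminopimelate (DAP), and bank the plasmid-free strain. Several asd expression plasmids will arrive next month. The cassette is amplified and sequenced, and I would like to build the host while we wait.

Go ahead and build it now. Deleting first is a problem when supplied DAP cannot replace what the cell normally makes. That appears to be true of *Vibrio natriegens*, possibly owing to poor import, and there a complementing gene should precede the final deletion. Your host is *E. coli* K-12, in which DAP rescue of asd mutants is well established.

1. Electroporate the cassette into cells induced for lambda Red.
2. Recover and select in LB containing 0.3 mM DAP. Include it in the recovery broth as well as the plates, because growing mutants lyse without it.
3. Verify the replacement with primers outside the homology arms, and sequence the product.
4. Patch colonies onto LB with and without DAP. Correct clones should grow only with the supplement.
5. Remove the cassette, cure the temporary plasmids and freeze the strain, supplying DAP throughout.
6. When the expression plasmids arrive, transform, allow recovery with DAP, then wash and plate on plain LB.

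The plasmid's asd gene will then provide the selection, with no antibiotic required.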